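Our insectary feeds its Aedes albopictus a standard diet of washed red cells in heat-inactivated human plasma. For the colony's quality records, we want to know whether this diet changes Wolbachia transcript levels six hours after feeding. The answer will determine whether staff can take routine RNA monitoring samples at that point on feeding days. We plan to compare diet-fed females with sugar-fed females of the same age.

The planned two-group comparison answers this question. An unheated meal would be required for a conclusion about blood feeding in general, because Wolbachia transcripts in this species rise at six hours with unheated human plasma and do not with heated plasma. Our subject, however, is the heated diet itself, and it is the only meal these mosquitoes receive.

We will divide one cohort between the standard diet and sugar. At six hours, we will collect four pools of five abdomens per group, using only engorged females from the diet group. We will measure groEL and RP49 by RT-qPCR and estimate the normalised fold difference with a 95% confidence interval, treating pools as replicates. The largest shift acceptable for monitoring will be fixed beforehand.

The record will describe the result as the effect of the standard heat-inactivated diet on Wolbachia RNA at six hours. If the whole interval falls within our tolerance, staff may sample at that time on feeding days. Otherwise, they will sample before feeding.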